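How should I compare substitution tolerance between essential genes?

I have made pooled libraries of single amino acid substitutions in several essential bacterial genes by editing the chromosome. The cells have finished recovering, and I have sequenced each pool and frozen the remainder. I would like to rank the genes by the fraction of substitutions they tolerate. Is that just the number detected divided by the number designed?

Best answer: Grow the libraries for about 15 more generations, and calculate that fraction at a common point where all of them have largely stopped losing variants.

Cells with a ruined essential gene can remain detectable even after two days of recovery, probably because spare enzyme capacity delays the damage. The delay differs between genes, so your present counts inflate tolerance unevenly. A bias of several percentage points can reverse a close ranking.

Expand each pool overnight and sample generation zero. Passage three cultures at OD600 no higher than 0.5, transferring roughly 1,000 edited cells per variant. Count generations by summing log2(final OD/starting OD), and sequence at 5, 10 and 15 with comparable depth per variant.

Plot the fraction of edits with fewer than about ten reads against generations. If any curve is still rising, extend the experiment. Once all have flattened, divide substitutions present by substitutions designed, and report the drop since recovery. The 15-generation guide rests on limited evidence, and longer growth also removes slow but viable variants, so let your curves decide.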